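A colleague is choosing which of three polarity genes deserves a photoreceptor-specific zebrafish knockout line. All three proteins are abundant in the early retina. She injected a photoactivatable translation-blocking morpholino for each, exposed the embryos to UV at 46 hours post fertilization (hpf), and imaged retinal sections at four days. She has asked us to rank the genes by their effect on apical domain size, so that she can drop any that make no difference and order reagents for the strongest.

These images cannot support that decision. Photoreceptors begin differentiating near 52 hpf, only six hours after her exposure. A released morpholino stops new synthesis, but the protein already made may take most of a day to disappear. An essential gene with a stable product could therefore come last. She should repeat the knockdowns with much earlier exposure before ranking anything.

1. Calculate the exposure time as event onset minus lead time. A starting lead of 22 hours gives **about 30 hpf**. The retina has yet to form its layers then, but residual protein probably sustains that process for a while.
2. Anneal each morpholino to its photocleavable sense strand at about 1:1. Find an exposure that reproduces the conventional knockdown when given at 5 hpf. This may take up to about 20 minutes.
3. Try 24, 30, 36 and 42 hpf for each gene, and select the latest time that combines a robust phenotype with intact layers. The suggested lead has thin support, and the three proteins may turn over differently.
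4. Stain for each protein at 52 hpf. If it persists and the cells look normal, mark that gene as untested.
5. Raise injected siblings without UV until fixation to reveal leaky caging.
6. Count differentiated photoreceptors before judging shape. Even exposure at 30 hpf can cost roughly half to three quarters of the rods, and targeting redundant paralogs together can remove nearly all photoreceptors.
7. Report those counts beside the apical fraction, which is the distance from outer limiting membrane to inner segment tip divided by the distance from outer plexiform layer to the same tip.
8. Where a later intervention is necessary, inhibit the protein directly at about 50 hpf, if a suitable drug exists.

She can then choose among the genes whose proteins were depleted while layering survived. None should be dropped on the strength of the 46 hpf exposure.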